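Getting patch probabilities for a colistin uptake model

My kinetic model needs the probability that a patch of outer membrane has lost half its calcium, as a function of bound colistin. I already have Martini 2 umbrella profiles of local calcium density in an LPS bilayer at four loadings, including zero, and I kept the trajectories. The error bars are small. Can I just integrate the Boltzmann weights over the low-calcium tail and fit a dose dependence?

Best answer: First find out whether that tail describes a mobile membrane. Martini 2 LPS headgroups and their water can freeze when calcium is withdrawn, even without peptide, and more colistin means less withdrawal is needed. Frozen windows can have tiny error bars while making displacement look harder. Exponentiating the profiles magnifies the distortion, and your dose dependence could point the wrong way.

1. Put all runs on the coordinate ξ = N/(πr²), with N a smoothly switched calcium count in a cylinder through the membrane. A radius near 1.2 nm covers a small aggregate. Track phosphates too, as they tend to leave with calcium.
2. Make the crucial check in every window: separate lateral density maps of calcium, LPS core and headgroup water, averaged over equal times. Moving beads smear out, while frozen ones form dots. Water is most informative because LPS is always sluggish.
3. From those frames, calculate RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate, and plot the mean against ξ.
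4. Using unbiased, peptide-free LPS as your reference, locate where RMSF falls and dots appear at each loading. Compare early and late blocks for the timing.
5. Rebuild the profiles with frozen stretches marked. Fit F = k(ξ − ξ₀)² + c near each minimum, where ξ₀ is the preferred density and lower k means easier displacement.
6. Compare only where every loading is mobile. If no range qualifies, or k rises with freezing, say that displacement and freezing cannot be disentangled.
7. Test the direction atomistically, with and without colistin, using identical diagnostics.

If your tail includes frozen windows, don't feed its integral into the model as a displacement probability. Deleting those windows won't recover it either, since restricting the comparison is only a precaution. The evidence here is narrow, and polymyxins do order real LPS, so freezing is not a proven artifact.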